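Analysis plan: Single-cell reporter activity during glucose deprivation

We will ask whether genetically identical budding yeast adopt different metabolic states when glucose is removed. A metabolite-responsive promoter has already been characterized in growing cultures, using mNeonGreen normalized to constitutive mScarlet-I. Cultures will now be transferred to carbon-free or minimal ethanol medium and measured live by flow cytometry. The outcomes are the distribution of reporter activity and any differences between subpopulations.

1. We will move the responsive promoter onto mScarlet-I and normalize to forward scatter, replacing the two-color design. Glucose deprivation strongly acidifies only part of a culture. Despite similar commonly quoted values, the reported pKa in yeast is about 5.4 for mNeonGreen and 4.0 for mScarlet-I. Using fraction fluorescent ≈ 1 / (1 + 10^(pKa − pH)), a cell at pH 5 retains roughly 30% of its green and 90% of its red. The existing ratio could thus show two populations with identical promoter activity. Reversing the colors would reverse the error, and dividing by a control median would preserve it.

2. We will retest the rebuilt sensor with a known stimulus, since a new fluorophore may alter its performance.

3. After removing doublets and budding cells, we will score each event as red fluorescence height divided by forward-scatter height (FSC-H).

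4. Constitutive controls for each protein will undergo the same transfers. We will require control red to correlate with FSC-H and control red/FSC-H to have a single mode. Any split shared by the old sensor and constitutive green will not count as metabolic evidence.

5. The red sensor strain will also express pHluorin2. Its violet-excited green emission divided by its blue-excited green emission falls with acidification. Because their spectra overlap, pHluorin2 and mNeonGreen will be kept in separate strains.

6. At about four and eight hours, we will fit a two-component Gaussian mixture to the pH signal and compare red/FSC-H between the groups. Only differences that survive in this readout will be considered for a metabolite explanation.

Interpretation will allow for the groups' differing growth and for expression variation that size does not capture. Quenching is inferred from controls and published pKa values, so the calculated losses are illustrative and will not be used as correction factors.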